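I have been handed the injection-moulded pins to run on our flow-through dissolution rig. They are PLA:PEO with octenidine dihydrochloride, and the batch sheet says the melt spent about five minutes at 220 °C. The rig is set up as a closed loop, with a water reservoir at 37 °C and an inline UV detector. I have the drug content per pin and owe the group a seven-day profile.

That melt temperature changes my choice of reservoir. Heated octenidine can stay active yet hardly dissolve in water, and recirculating saturated water faster won't help. I could record a flat line even if most of the drug is releasable.

I'll heat powder to match the moulding cycle and find its solubility in 2 wt% Tween 20 at 37 °C. My loop needs that medium, at a volume of at least 3 × drug load / heated-drug solubility. The effect is thinly documented, so I'll keep a second loop on water for comparison.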